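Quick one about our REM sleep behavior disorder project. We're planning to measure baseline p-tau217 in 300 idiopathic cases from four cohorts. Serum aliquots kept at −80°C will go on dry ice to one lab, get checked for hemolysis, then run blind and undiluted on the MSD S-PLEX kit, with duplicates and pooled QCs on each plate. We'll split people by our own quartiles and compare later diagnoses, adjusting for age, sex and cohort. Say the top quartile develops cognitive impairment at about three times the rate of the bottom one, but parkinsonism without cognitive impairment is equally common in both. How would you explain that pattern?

The likeliest explanation is that high p-tau217 picks out people who have Alzheimer-type pathology alongside their synuclein disease, which pushes them toward a cognitive presentation.

Most people with idiopathic REM sleep behavior disorder already have an early synucleinopathy. Blood p-tau217 mainly reflects amyloid and the tau changes that accompany it, which are common in dementia with Lewy bodies and much less so in Parkinson's disease with intact cognition. Parkinsonism depends on nigral degeneration, which this marker doesn't track. So you'd expect it to predict cognitive decline while saying little about motor onset.

Serum can read lower than plasma, but that would only matter here if it scrambled people's ranking. You're using serum throughout and your own quartiles, so a proportional drop leaves everyone in the same group. S-PLEX is very sensitive, and your duplicates and QCs will show its precision. Any extra noise would tend to shrink the contrast between quartiles, and wouldn't create a threefold difference confined to cognition. Your cutoffs would simply be specific to serum.

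I'd report it as evidence that baseline serum p-tau217 predicts cognitive impairment in this population, probably through Alzheimer co-pathology. Give cause-specific hazard ratios with confidence intervals for both outcomes. I'd expect most of the resulting dementia to be dementia with Lewy bodies, even in the top quartile.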